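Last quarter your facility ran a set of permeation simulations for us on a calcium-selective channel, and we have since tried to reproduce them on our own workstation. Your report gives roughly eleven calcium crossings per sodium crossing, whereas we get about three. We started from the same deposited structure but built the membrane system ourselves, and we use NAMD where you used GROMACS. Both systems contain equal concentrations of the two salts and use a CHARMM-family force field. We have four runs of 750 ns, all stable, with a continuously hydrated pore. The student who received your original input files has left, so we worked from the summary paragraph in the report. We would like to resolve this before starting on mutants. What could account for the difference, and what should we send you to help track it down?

Our best bet is different calcium parameters. CHARMM-family setups can use standard calcium, different pair-specific corrections (NBFIX), or a multisite model, and these behave very differently in an acidic filter. Compare calcium residence times there, and match the parameters if they differ. The choice of engine should matter little.

Next is voltage, which is quick to check. In some calcium channel models, going from 100 to 200 mV removes most of the selectivity, possibly by weakening calcium's block of sodium, so a modest mismatch could explain your gap. Compare field times box height, multiplied by the charge-scaling factor if one is used, since the same field in a taller box gives a higher voltage. Note that 1 V/nm in GROMACS equals 2.306 kcal/(mol Å e) in NAMD, unless eFieldNormalized is on. If the voltages differ, rerun at ours. After that, compare filter protonation, restraints and lipids, including any extra sodium added to neutralise your membrane.

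Check the raw counts too. If either ratio rests on only a handful of sodium crossings, sampling could explain much of the gap.

Please send your NAMD configuration, one log, the PSF and PDB, all parameter and stream files, restraint definitions, your counting script and per-run counts. Include one trajectory with water removed, and the report reference so that we can look up the original inputs and counts for you.

The quickest test is to run one counting script on both sets of trajectories. If the gap survives and the inputs show no clear mismatch, run our original system on your workstation in GROMACS, then swap in your choices one at a time. For the mutants, fix one protocol, at about 100 mV or less if you want physiological selectivity, and run a wild-type control alongside them.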